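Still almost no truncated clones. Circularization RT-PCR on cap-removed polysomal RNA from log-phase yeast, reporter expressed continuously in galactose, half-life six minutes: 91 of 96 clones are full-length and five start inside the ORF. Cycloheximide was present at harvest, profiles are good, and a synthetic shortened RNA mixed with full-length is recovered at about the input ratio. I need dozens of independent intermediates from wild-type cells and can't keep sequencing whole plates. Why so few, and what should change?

Most likely you are seeing the true steady-state abundance. Transcription in galactose keeps replenishing full-length mRNA, which lives for minutes, whereas Xrn1 clears it quickly once it is decapped, even when trailing the last ribosome. A six-minute half-life means an average lifetime of nearly nine minutes, so if digestion takes around thirty seconds, about 5% of molecules will be intermediates, much as you found. Your spike-in argues against recovery bias.

The main change is to omit cap removal. Xrn1 intermediates already carry a ligatable 5′ monophosphate, and removing caps lets the intact majority compete with them. Ligate untreated RNA, keeping a cap-removed aliquot as a control. Expect less product and some full-length clones from naturally decapped RNA. Avoid phosphatase, which would make your intermediates unligatable, and kinase, which would admit breakage products with 5′ hydroxyls.

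If that isn't enough, shift the population toward decay. Add glucose to 2 to 4% and harvest after about one half-life, six minutes, adding cycloheximide only at harvest. This stops the supply of young transcripts while the rest deadenylate and reach decapping. It leaves about half the full-length RNA, whereas three half-lives leave only an eighth. The gain depends on there being a lag before decay and is uncertain for your reporter, so compare PCR products from 0, 3 and 6 minutes on a gel and choose the best ratio of short to full-length with adequate yield. Clone frequencies will then no longer reflect steady state.

Check your primer positions too, because any molecule digested past the 5′-side primer site is invisible. Moving that primer further into the ORF, or using several, widens the window. Then gel-purify products below the full-length junction band, or screen by colony PCR and sequence only the shorter inserts. Size-selected clones can map ends but won't tell you their frequency.

For independence, split each of several ligations into separate RT and PCR reactions, keep cycles low, and count clones with identical 5′ ends and tail lengths once per reaction. If cloning is still limiting, sequence the pooled junction amplicons with a UMI in the RT primer. Even at your present frequency, a few thousand distinct molecules would give over a hundred intermediates.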